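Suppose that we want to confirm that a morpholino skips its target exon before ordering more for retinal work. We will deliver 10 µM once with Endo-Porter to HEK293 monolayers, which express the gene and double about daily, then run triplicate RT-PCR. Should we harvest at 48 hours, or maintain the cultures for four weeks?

Judging a reagent after two days can misclassify a late responder, just as a three-day sulfide test labels slow-producing Campylobacter as non-producers. In mature retinal organoids, skipping can grow for a month, and weak early results warrant patience and repeat doses before concentration is increased.

The mistake arises when a schedule is moved to slower material. These cells, however, are dividing monolayers, the very material for which the short schedule works. They are directly exposed to the medium, and each division dilutes the oligo, so four weeks would leave almost none.

Harvest at 48 hours alongside a control oligo, and calculate percent skipping as 100 × skipped / (skipped + full-length).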